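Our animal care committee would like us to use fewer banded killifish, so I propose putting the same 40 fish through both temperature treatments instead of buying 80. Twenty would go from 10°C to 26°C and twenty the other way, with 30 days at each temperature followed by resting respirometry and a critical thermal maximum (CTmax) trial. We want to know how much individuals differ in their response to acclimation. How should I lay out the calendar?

You can reuse the fish, but the 30 days after cooling need scrutiny. In their relative Fundulus heteroclitus, fish acclimated and tested warm first have a CTmax roughly 1°C higher, and a lower metabolic rate, after a month in the cold than fish that start cold. Adjustment to cold may simply take longer. Warm measurements show no detectable difference, so splitting the orders evenly does not remove the effect. Warm starters show a smaller rise in CTmax and a somewhat larger rise in metabolism, and pooled data make both look like individual traits. Your species will not necessarily follow suit, so plan as follows.

First, write down the smallest gap that would matter for each trait.

Second, request about 30 matched fish for a pilot, explaining to the committee that it protects the value of the main experiment. Keep half at 10°C. Give the rest 30 days at 26°C, the warm tests including CTmax, and 30 days at 10°C. Test both groups cold on the same dates and compute a confidence interval for each gap.

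Third, keep your calendar if both intervals exclude a meaningful gap. A wide interval that happens to include zero is not enough.

Fourth, if they do not, I would try about eight weeks cold for everyone, cold tests, four weeks warm, and warm tests. If both orders are essential, stretching the period after cooling to six to eight weeks might work. Minimize earlier warm CTmax trials, and verify in spare fish that the gap has gone.

Fifth, include controls at constant temperatures to detect aging and retesting effects.

Finally, for any data with both orders, fit trait ~ temperature * order + (1 | fish), contrast the orders at each temperature, and recheck your conclusions within each. Warm agreement cannot certify the cold values, nor can a cold gap tell you which group to believe.

Submit the pilot, with the cold-first calendar as your default unless the 30-day version passes.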